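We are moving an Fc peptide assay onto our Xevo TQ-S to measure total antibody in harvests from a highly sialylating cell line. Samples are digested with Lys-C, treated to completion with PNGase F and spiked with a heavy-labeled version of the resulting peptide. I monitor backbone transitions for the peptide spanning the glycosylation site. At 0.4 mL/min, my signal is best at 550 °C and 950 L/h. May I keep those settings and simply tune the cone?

Yes, go ahead. High desolvation heat and gas flow are a concern when you measure glycoform proportions, because they can knock sialic acid off a glycopeptide and make it read as a smaller form, whatever the cone voltage. Your PNGase F step removes the glycans before injection, so the peptide you monitor has no sugars to lose. Keep the heat and gas that suit your flow, tune cone voltage and collision energy for signal, and quantify from the light-to-heavy area ratio against a calibration curve, with your normal quality controls.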